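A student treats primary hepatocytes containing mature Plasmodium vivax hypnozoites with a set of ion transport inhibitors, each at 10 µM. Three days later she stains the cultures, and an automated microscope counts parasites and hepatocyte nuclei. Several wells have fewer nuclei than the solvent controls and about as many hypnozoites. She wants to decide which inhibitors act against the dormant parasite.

Suppose a well starts with N hypnozoites, treatment damages a fraction d, and a fraction c of those is cleared. Ignoring cell detachment, the microscope counts N(1 − dc).

Raising the dose increases d, but clearance apparently requires healthy hepatocytes, so toxicity can shrink c. The count then returns towards N even when d approaches one. An unchanged count in a toxic well therefore cannot establish inactivity.

She should retest every compound causing about 20% nuclei loss or more at 1 and 0.1 µM, seeking reproducible reductions with nuclei intact. The mechanism is unproven, so she should check that any rebound tracks host damage.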